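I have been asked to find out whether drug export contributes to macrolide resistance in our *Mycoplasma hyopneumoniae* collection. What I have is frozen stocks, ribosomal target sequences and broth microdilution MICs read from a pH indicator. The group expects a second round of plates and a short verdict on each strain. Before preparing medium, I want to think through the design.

The natural test is to add reserpine and see whether the MICs fall. But my readout is acid production, so anything that holds back growth can look like better antibiotic activity. Reserpine at the customary 20 µg/mL holds this species back. I will therefore begin at 5 µg/mL, which can spare growth while still cutting some macrolide MICs several hundredfold. I cannot assume that 10 is harmless.

That starting point has a narrow evidence base, so I need my own check. Antibiotic-free cultures at roughly 10⁶ CFU/mL will get 0, 5, 10 or 20 µg/mL in matched solvent. I want the highest dose that causes no delay in color change, going below 5 if necessary. Colony counts every 24 hours through 96 hours should then give overlapping curves in both susceptible and resistant strains.

Each MIC plate needs inhibitor-only and solvent-only controls. My verdict will be "efflux supported" where MIC without reserpine divided by MIC with it reproducibly reaches four. I will read this beside the sequences, since target mutants can stay highly resistant. Strains that do not move get "efflux not detected," as partial blockade could miss it.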